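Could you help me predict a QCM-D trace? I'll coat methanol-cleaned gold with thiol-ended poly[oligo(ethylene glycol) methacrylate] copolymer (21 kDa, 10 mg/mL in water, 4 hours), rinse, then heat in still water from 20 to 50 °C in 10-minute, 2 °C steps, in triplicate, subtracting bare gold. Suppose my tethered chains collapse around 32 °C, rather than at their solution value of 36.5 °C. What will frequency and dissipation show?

After subtracting bare gold, expect frequency to rise and dissipation to fall, with the steepest change near 32 °C. The transition will probably spread over several of your 2 °C steps and then level off, with no separate feature required at 36.5 °C.

Below the transition, the swollen chains carry water with them and form a soft layer that damps the crystal. Collapse expels some of that water, reducing the coupled mass, and leaves a thinner, stiffer film that dissipates less energy. The overtones should also draw closer together once normalised. Your reference removes the large background from water's changing viscosity and density and the crystal's own temperature response.

Chain detachment would also raise the frequency, but gold–thiolate attachment should survive under three hours in water at no more than 50 °C. You have already rinsed away loose polymer, and collapse makes the chains less soluble, so appreciable loss is unlikely.

Plot the settled values at each step against temperature, and take the inflection as your collapse temperature.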